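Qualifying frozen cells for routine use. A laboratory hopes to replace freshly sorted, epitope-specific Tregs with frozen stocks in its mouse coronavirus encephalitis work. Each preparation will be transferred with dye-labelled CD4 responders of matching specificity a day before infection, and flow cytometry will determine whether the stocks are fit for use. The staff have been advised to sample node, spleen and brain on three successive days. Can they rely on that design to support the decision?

Yes. The design reveals suppression that an isolated node sample disguises, and it does so whether the disguise comes from altered exit, recruitment or division. Active Tregs in this model increase node responder numbers on days 3 and 5 and reduce them on day 4, while reducing spleen and brain numbers on all three days. They also increase dye dilution in the node on day 3. Judged on that early sample, an inactive preparation could appear more suppressive than a working one.

Run three groups, receiving no Tregs, fresh Tregs or frozen Tregs, and decide beforehand how much loss of potency is acceptable. Harvest each group on days 3, 4 and 5. Determine absolute responder numbers in all three organs, leaving transferred Tregs out of the gate, and examine dye profiles in node and spleen. Express counts relative to the same day's group without Tregs, using day 5 for the main brain comparison.

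Adopt the frozen stocks if they reduce spleen and brain counts, and later node division, to within the agreed margin of fresh cells. Otherwise, continue sorting fresh Tregs.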